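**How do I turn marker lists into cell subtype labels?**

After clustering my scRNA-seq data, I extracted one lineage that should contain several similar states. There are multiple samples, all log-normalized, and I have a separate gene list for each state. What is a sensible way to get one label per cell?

**Accepted answer**

Most people run `score_genes` and keep the top score, but that can funnel similar states into a single category. Its controls come from coarse expression bins that fit highly expressed markers badly. Each list thus gets a built-in bonus or penalty, whether or not the lists overlap. Using the entire bin as controls leaves the mismatch intact, and rank-based scores can have unequal ranges too.

A better default is Adjusted Neighborhood Scoring:

1. Compute gene means across your whole lineage, with all samples included, and sort them.
2. Prune any of the 50 highest genes from your lists.
3. With a given list's genes set aside, find for each marker the block of 100 adjacent genes whose average most closely equals its mean.
4. Score each cell by averaging (marker value − block mean in that cell) over the list.
5. Pick the state that scores highest.

Each list should now average roughly zero over your cells. Be suspicious if one still wins in every independently identified group. Also, every cell gets a winner even when no list fits, so these relative scores cannot establish that a state is present.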